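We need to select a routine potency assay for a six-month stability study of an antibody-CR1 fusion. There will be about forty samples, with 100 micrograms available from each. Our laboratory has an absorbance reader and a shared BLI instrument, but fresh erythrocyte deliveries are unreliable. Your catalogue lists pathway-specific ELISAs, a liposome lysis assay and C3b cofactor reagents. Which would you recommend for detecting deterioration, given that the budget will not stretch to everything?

I'd choose the alternative pathway ELISA as your routine potency assay, assuming your fusion carries two CR1 fragments. Paired CR1(1-10) arms are several times more potent in that pathway than two separate fragments, probably because they bind neighbouring C3b together. The classical pathway gains little from pairing, so it could miss clipping that releases a still active arm. The ELISA measures inhibition of the whole cascade in serum, runs on your absorbance reader and needs no erythrocytes. It should also take only a few micrograms per curve, leaving plenty for repeats. The classical version is a sound choice if your fusion has only one CR1 fragment, and worth adding at key time points if that pathway is your intended target.

Run about eight threefold dilutions in duplicate, centred on the IC50 from a pilot plate, with serum at the kit's recommended dilution. Put a reference curve on every plate, along with uninhibited serum and an EDTA blank. Fit four-parameter curves, check that they are parallel and report potency relative to the reference, since raw IC50 values drift between runs. That layout fits about four samples per plate, so budget for roughly fifteen plates including setup and repeats. Reserve one kit lot and one serum lot, and keep serum and time-zero reference in single-use aliquots at minus 80 °C.

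Before committing, confirm that the assay detects deterioration. Test the reference at 50, 70 and 100 percent of nominal concentration on three days, alongside heat-stressed material. The benefit of pairing depends on the construct, so include a clipped sample or the free fragment if you can. Changes smaller than about 20 percent may be hard to distinguish from assay variation.

The ELISA will generally miss damage to the antibody's binding site, so use the BLI to check antigen binding at the start, three months and six months. Add SEC if you can borrow access, or at least a nonreducing and reducing gel. Aggregates can remain active and modest clipping can fall within assay noise, hiding degradation behind a normal potency result.

Liposome lysis is a reasonable fallback if the ELISA proves too variable, provided your reader covers the required wavelength, commonly 340 nm, though it usually measures the classical pathway. I'd skip the cofactor reagents, because that assay misses decay acceleration and is laborious to quantify across forty samples.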